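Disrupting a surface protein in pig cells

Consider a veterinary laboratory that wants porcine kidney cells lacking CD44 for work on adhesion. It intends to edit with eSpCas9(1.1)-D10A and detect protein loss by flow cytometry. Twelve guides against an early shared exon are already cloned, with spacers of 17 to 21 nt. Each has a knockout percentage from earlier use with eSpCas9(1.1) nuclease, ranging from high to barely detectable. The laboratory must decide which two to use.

Combining the two highest scorers could leave the best pair in the freezer. Guides that are weak with a high-specificity nuclease, including extended and truncated ones, can perform well in a pair with its D10A nickase. The reason is unsettled. D10A cuts with HNH alone, so poor RuvC cutting may not matter, and a strong partner may also compensate. Neither nuclease activity nor spacer length is enough to exclude a guide, so screen the pairs themselves.

1. Fix the enzyme first, and screen with the one that will make the final cells, here eSpCas9(1.1)-D10A.
2. From all twelve guides, list every opposite-strand pair with outward-facing PAMs, spaced up to roughly 100 bp apart. Retain guides with an extra 5′ G, and give each several partners where possible.
3. Transfect each pair with the nickase in three independent replicates. Include a non-targeting control and each guide alone, holding total DNA constant. Single nicks should cause little knockout and cannot rank guides.
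4. Measure the transfected fraction around day 3 and the CD44-negative fraction around day 10. Score each well as (knockout fraction − background) / transfected fraction, taking background from the non-targeting control.
5. Rank the pairs, treating differences within replicate variation as ties. Discard a guide only if all its pairs are clearly beaten.
6. Repeat the leaders and sequence amplicons covering both nicks. Expect mainly deletions, which may span close nicks or cluster at one of two distant nicks. Choose the best reproducible pair, settling ties by predicted off-targets.

If all pairs are weak, try ordinary D10A or Sniper-Cas9-D10A before redesigning spacers. Sniper is less specific than the eSpCas9(1.1) nickase but tolerates truncation better.

The evidence comes from plasmid transfections at a few targets in human cells, so the screen must establish what holds in pig cells. Two inactive guides may still fail together, and guides with a mismatched 5′ G need testing in their own pairs.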